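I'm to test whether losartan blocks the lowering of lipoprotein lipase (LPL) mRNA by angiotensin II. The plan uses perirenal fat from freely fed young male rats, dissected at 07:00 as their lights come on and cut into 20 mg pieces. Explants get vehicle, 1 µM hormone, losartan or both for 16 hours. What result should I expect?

Everything in the dish is specified, but the tissue arrives with a past that was settled by convenience. Living material keeps the state its recent conditions gave it, and a standard incubation needn't reset that. Adult rat insulin-producing cells are like this: after about a week without serum they are alive, yet for unknown reasons no longer divide in response to glucocorticoids.

My equivalent of that week is the point the rat has reached in its day. I couldn't deduce which hours are bad, but this fat is known to show no detectable suppression when taken at lights-on or mid-dark, even from fed animals. So I expect four similar groups. Losartan would have nothing to block, and I might wrongly blame the hormone stock.

Fat taken six or twelve hours after lights-on does respond, probably because it holds more phospholipase C β4, which relays the signal. The evidence is thin, but enough to move dissection to 13:00. I'll leave chow available until euthanasia, split each rat's fat among all four conditions and record the time. Before interpreting any losartan well, I'll confirm that hormone alone has lowered LPL.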